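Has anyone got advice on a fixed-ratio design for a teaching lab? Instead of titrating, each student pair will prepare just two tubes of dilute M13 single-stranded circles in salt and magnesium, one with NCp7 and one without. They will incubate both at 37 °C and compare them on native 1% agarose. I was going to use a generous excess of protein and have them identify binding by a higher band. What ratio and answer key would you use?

Use about one NCp7 per 10 nucleotides, or 0.3 µM protein for 1 ng/µL DNA, and have the key say that the complex is the lower band. The protein tightens each floppy circle so that it overtakes the control.

A generous excess promotes aggregation, and students would mistake the resulting streaks and glowing wells for the shift. Supply intact circles in 100 mM NaCl and 1 mM MgCl₂, and if your practice gel streaks, dilute DNA and protein in step. Give the mark for identifying the faster band as bound DNA.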